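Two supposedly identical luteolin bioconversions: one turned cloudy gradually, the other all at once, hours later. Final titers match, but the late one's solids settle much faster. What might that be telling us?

My best bet is that they nucleated differently. The gradual batch probably had seeds or debris to start on and formed many fine particles. The late one stayed supersaturated until something set it off, then came down as dense clusters. Titer wouldn't show this, since it only counts how much luteolin was made.

A sudden crash often gives fines, though, so the fast settling also makes a different solid form, such as another hydrate, worth checking. The third possibility is that late cell lysis or a pH shift flocculated product together with biomass.

Look at both slurries under a microscope, with crossed polarizers if you have them. Similar crystals in bigger clumps suggest agglomeration, different shapes hint at another form, and crystals tangled in cells point to flocculation. Powder XRD on the damp solids is the best test of form, because drying can erase the difference. An HPLC assay per dry weight will show whether either carries more biomass or substrate. Compare the pH logs and vessel cleaning histories too.

If the fast settler is just as pure, try to repeat it unseeded in a thoroughly cleaned vessel. Seeding a broth can make the solids harder to filter, possibly by spreading growth over many small particles, though luteolin may behave differently. Save some wet as seed in case unseeded runs stay erratic. Then add about 1% of the expected product mass once the batch is supersaturated but still clear, and compare settling, filtration time and recovery with an unseeded control. If neither reproduces it, try holding the finished slurry for a few hours with gentle stirring to coarsen the particles.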